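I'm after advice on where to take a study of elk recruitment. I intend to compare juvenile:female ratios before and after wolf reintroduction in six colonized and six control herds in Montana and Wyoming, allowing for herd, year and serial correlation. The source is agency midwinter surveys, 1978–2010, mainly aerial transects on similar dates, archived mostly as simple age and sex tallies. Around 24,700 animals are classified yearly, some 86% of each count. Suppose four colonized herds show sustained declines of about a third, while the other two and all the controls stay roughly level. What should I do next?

Let's draw three groups on the board: four colonized herds that fell, two that didn't, and six level controls. Averaged across the colonized herds, we have a decline of roughly a fifth, but the split may tell us more than the average.

Could the surveys have produced it? Wolves can push elk into cover and change which groups we see. But with 86% of each count classified, hiding a third of the calves among the remainder would take a severe new bias. Missing whole groups is possible, though calves travel with cows, so we would mostly lose both together. With similar dates and methods, an artefact this large is unlikely, and simple tallies give us little to reanalyse anyway.

Could something else have changed in those four herds? Level controls argue against a regional climate shift, but wolves did not settle at random. Around Yellowstone, grizzlies increased over much the same period, and bears can kill enough newborn calves to matter at this scale. Local forage, elk density and hunting also differ among herds. We have to take that seriously, especially as “colonized” could mean anything from one occasional pack to heavy, sustained predation.

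So we should next use existing records to explain the four versus two split. For all twelve herds, we assemble annual wolves per elk and actual pack establishment dates, alongside bear indices, harvest, density, snow and summer drought. If wolves are the main driver, declines should follow local establishment and deepen with exposure, and the two level herds should be lightly exposed. If their exposure was equally high, we look for what buffered them or added to losses elsewhere. That tells us where to measure pregnancy and collar newborn calves in declining, level and control herds, since midwinter tallies cannot separate fewer births from more deaths.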